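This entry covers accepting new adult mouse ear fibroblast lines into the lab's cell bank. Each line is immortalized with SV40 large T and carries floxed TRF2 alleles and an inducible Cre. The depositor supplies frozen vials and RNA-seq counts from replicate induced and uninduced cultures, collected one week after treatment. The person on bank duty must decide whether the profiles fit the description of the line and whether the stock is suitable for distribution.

The usual first move is to look for quiet p53 targets as proof that large T is working, and to query any line in which they rise. That rule could reject good stocks and pass ones that delete poorly. Large T restrains p53 without eliminating it, and a week of telomere deprotection can induce its targets anyway.

1. Read the Trp53 genotype and the induction record. With an intact gene and sustained TRF2 loss, enter "p53 targets increased, proliferation stopped" as the expected result. This matters most, because every later judgment is made against it.
2. Order the genes from most increased to most decreased by test statistic, then run enrichment for the Hallmark p53 set and a senescence set. Positive enrichment is compatible with a correctly labeled large T line.
3. Examine Cdkn1a, Mdm2 and Gdf15 together. Cdkn1a should stand out, but other pathways can raise it, so it needs corroboration. Allow for a more modest change in Mdm2.
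4. Thaw a vial, induce it, and blot for TRF2 and RAP1. Both should decline, since RAP1 depends on its partner for stability.
5. Plate induced and uninduced cells at colony density for about two weeks. Expect few or no colonies after induction. Genotype any that appear, because undeleted survivors can outgrow the rest and flatten a bulk profile.
6. Measure the three transcripts by quantitative PCR against uninduced cells, and file the values as that line's reference. Set no universal fold-change cutoff. The supporting evidence is slim, ear fibroblasts may differ, and large T may partly blunt the response.
7. Release lines that pass these checks and routine identity testing. If targets are flat, investigate deletion, escape and Trp53 status before recording large T as the cause.

Do not carry these criteria over to human cells, p53-null stocks, other immortalizing oncoproteins, or brief or mild damage.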